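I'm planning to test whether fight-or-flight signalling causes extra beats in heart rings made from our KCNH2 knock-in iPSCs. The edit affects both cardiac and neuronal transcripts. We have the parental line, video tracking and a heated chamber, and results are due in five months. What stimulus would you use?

You're studying one member of a pair that normally acts together, and effects that need both tend to vanish in separate tests. In camelina embryos, for unknown reasons, bacterial inoculation can boost shoot formation only when combined with wounding.

Your pair is muscle and nerve, both affected by the edit. Muscle with a bath agonist could give you a false negative.

KCNH2 variants can make sympathetic neurons hyperactive. In the few examined, isoprenaline smooths the rhythm, but neuronal stimulation disturbs it even with propranolol present. I'd therefore make sympathetic organoids from each line, fuse them to matching rings at day 40, and culture for six weeks. Give 100 nM atropine, then 30 µM nicotine. Measure interval variability in the first 30 seconds, and inspect those traces for extra beats.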